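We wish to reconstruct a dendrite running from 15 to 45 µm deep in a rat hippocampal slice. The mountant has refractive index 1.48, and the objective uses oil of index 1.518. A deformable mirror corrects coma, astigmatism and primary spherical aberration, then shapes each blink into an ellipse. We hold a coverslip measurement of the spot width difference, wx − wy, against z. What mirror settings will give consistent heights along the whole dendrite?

The two indices differ, yet only primary spherical aberration is corrected. At depth d and pupil radius ρ, normalized to one, the path error is W = d[√(1.48² − NA²ρ²) − √(1.518² − NA²ρ²)], for NAρ below 1.48. Removing defocus and corrected modes leaves higher orders proportional to d. These flatten the slope S of wx − wy against z. Since z error equals width-difference uncertainty divided by S, fixed astigmatism loses precision, even if recalibrated. Therefore, simulate spots with this residual at each depth, increase astigmatism until the coverslip curve returns, and apply that amplitude after correction.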